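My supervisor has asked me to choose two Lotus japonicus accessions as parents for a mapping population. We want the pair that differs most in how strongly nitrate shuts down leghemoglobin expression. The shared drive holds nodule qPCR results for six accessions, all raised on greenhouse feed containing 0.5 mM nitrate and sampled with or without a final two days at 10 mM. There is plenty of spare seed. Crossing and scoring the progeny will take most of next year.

I'm tempted to sort by fold change and cross the extremes, but what would a small change mean? That accession might be insensitive, or so sensitive that the greenhouse feed has already done much of the repressing. Nitrate at 0.5 mM leaves nodulation intact while cutting these transcripts by something like half within two days.

If the feed removes a fraction f, then at a given treated endpoint, apparent fold repression = true fold repression × (1 − f). Should f vary among accessions, my ranking could reverse. I need plants that have had no nitrate before I commit a year to this.

First, I'll grow all six on nitrogen-free medium for four weeks after inoculation, making sure each fixes effectively with our strain.

Second, I'll split each accession for the closing two days among no nitrate, 0.5 mM KNO₃, 10 mM KNO₃ and 10 mM KCl.

Third, I'll sample everything at the same age so that the developmental fall in Lb1 doesn't pass for sensitivity.

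Fourth, I'll quantify the three genes individually, or Lb3 will swamp the others. Lb1 and Lb2 have almost identical coding regions, so I need a primer in the 3′ untranslated region of Lb1 and one in the 5′ untranslated region of Lb2, checked in every accession.

Fifth, I'll correct for amplification efficiency and normalize to the geometric mean of two references that hold steady, probably ubiquitin and eIF4A. KCl should change little, and class 1 phytoglobin should go up at 10 mM if this is a nitrate response.

Finally, I'll choose parents by the ratio of expression at 0 mM to that at 10 mM. I'll also work out f as 1 − (expression at 0.5 mM / expression at 0 mM) to spot accessions that respond to very little nitrate.

I don't know whether weeks on greenhouse feed act like a two-day dose, so I'll keep an extra set on it throughout. Either way, I'm mapping a transcript response and can't yet claim anything about fixation.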